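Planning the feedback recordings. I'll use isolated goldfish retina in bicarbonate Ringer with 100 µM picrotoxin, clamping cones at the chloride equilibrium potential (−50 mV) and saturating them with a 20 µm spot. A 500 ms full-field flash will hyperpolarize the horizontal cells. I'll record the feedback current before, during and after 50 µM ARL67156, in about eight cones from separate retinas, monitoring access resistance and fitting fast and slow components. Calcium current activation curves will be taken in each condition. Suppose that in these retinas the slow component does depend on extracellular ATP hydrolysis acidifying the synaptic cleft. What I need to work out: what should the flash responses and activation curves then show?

What am I actually measuring? With the cone saturated and clamped at the chloride equilibrium potential, the flash response is mainly a change in calcium current. Hyperpolarizing horizontal cells should reduce ATP release and hence acidification, relieving proton inhibition and producing a slow inward current. Blocking hydrolysis should provide that relief in advance.

Could accumulating ATP open cone P2X channels? A steady cation current would shift the baseline without removing the slow component. To mimic its loss, the current would have to fall during the flash with matching size and kinetics. That needs a substantial cone P2X conductance, which I have little reason to expect. It would also appear at voltages where calcium channels are closed, and would not shift a properly leak-subtracted activation curve. If hydrolysis were irrelevant, I would expect both the slow component and half-activation voltage to stay put.

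So I expect ARL67156 to shrink the slow component, probably incompletely because inhibition is partial, leaving a response dominated by the fast component. The activation curve should shift negative, roughly by a few millivolts, increasing standing inward calcium current at −50 mV. The fast amplitude may change somewhat as I move along that curve. Both effects should reverse towards control with washout.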